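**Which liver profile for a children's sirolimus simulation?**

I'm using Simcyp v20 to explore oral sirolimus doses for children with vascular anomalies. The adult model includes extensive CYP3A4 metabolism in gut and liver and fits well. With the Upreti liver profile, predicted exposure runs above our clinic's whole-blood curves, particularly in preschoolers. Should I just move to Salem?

**Best answer:** That switch would also change the intestine. By default, v20 gives Upreti no gut ontogeny and gives Salem a maturing gut curve. When gut extraction is high, too little intestinal activity can inflate AUC as much as twofold or so, even with a reasonable liver function.

Record the defaults, then cross both liver profiles with three gut curves entered by hand: flat, maturing and a copy of the hepatic Upreti parameters. Leave CYP3A5 ontogeny alone. Confirm the changes by exporting both organs' abundances, gut availability (Fg) and clearance by age.

For AUC, peak and trough, compute FE = predicted/observed, matching the observed peak time if samples are few. Look for a low 10^mean(|log10 FE|), ideally 1.25 or less and at most 2, and a flat regression of FE on age. If the gut curve decides which liver profile wins, these data cannot settle liver maturation.

Using Upreti in both organs may help, but the evidence is limited and mixed. Verify it for sirolimus, watching for underpredicted troughs.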